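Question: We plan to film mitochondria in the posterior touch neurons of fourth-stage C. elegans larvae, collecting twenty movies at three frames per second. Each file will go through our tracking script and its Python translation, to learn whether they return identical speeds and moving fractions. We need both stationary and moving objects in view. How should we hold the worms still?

Best answer: Whatever keeps a living specimen still may also change what happens inside it. That misleads people when the recording is taken to represent an untreated animal. Urethane anaesthesia, for unknown reasons, slows the spontaneous rhythm of degenerating mouse retina, so filters designed from it are mistuned.

The customary worm paralytic has such an effect. Relative to drug-free membrane restraint, 3 mM levamisole roughly doubles the moving fraction in these neurons and lowers anterograde speed by about a quarter.

However, your two scripts will read the same files. Whatever the drug does to the mitochondria, a faithful translation must return the original's numbers, and any disagreement comes from the software. Mount the worms on agarose in 3 mM levamisole as usual, give both scripts the same settings, and compare their outputs file by file.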